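**Background.** Dendritic spines, the tiny knobs on nerve branches, almost vanish when thawed, unfixed human brain is stained with metal salts at 37 °C. The tissue digests itself, probably before the stain arrives. Staining in ice water preserves many more.

Cold is not always enough. Mouse blood left on ice for two hours can lose most of its plasma arginine, probably as arginase converts it to ornithine. Tubes are affected unevenly, so the plasma must be separated at once. Both specimens contain the means of their own alteration, and are given time to use it.

**Exercise.**

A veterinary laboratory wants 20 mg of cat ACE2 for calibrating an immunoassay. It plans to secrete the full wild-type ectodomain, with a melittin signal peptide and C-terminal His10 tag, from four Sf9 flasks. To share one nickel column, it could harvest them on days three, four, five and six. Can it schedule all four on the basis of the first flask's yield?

**Solution.** Each flask holds an enzyme together with a potential substrate, as the brain and blood do. ACE2 is a carboxypeptidase, and its tag sits at the end that it attacks. Later flasks may contain more protein but a smaller tagged fraction, so the forecast could fail and the shortfall be blamed on ageing cells. Unlike those specimens, a culture cannot be chilled or processed immediately and still do its job.

Human ACE2 ectodomain is secreted normally in this host but purifies poorly, probably because it removes its own tag. For cat ACE2, test that suspicion by blotting a pilot on each harvest day with anti-His and a suitable anti-ACE2. If His signal lags behind ACE2, try the equivalent of human T371W, which plugs the substrate pocket, and confirm unchanged antibody recognition. The human mutant gives about 10 mg/L, against 1 mg/L or less with EDTA protection. Provisionally allow two litres of mutant, without EDTA, and fix the schedule after measuring its yield.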